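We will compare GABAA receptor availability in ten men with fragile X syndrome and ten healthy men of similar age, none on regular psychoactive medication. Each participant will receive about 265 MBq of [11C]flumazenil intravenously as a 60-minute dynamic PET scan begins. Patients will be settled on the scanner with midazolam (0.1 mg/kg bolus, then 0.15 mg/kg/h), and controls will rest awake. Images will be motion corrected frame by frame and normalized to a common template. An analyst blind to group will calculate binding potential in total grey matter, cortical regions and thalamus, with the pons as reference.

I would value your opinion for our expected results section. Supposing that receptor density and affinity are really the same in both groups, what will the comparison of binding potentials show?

[11C]Flumazenil binds reversibly to the benzodiazepine site of GABAA receptors. At tracer doses, its binding potential reflects its affinity and the density of unoccupied sites, so any drug occupying those sites lowers the measurement. Midazolam acts at exactly this site, and your bolus and infusion will keep it there throughout the scan, in patients only.

With identical receptor density and affinity, you should therefore expect lower binding potentials in the fragile X group across total grey matter, cortex and thalamus. The reduction will approximately track midazolam occupancy. As a rough estimate, that could be 10 to 30 percent at this dose, as large as a plausible disease effect.

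The pons reference will not correct this, because it mainly accounts for free and nonspecifically bound tracer, whereas midazolam reduces specific binding. Motion correction and blinding cannot help either. Since every patient and no control receives the drug, statistical adjustment cannot separate sedation from diagnosis, and the artefact would look like a receptor deficit.

I would remove midazolam before recruiting. Ideally, scan both groups awake, using mock scanner training, comfortable head support and your planned motion correction. If sedation is unavoidable, choose an agent that does not bind the benzodiazepine site, such as dexmedetomidine, and give it to both groups so that any indirect effects on tracer binding are shared.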